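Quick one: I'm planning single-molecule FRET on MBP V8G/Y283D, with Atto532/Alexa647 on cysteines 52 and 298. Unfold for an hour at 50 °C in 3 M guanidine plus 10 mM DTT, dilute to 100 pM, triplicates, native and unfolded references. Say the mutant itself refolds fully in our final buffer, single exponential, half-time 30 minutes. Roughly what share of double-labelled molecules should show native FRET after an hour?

An hour is two half-times, so the kinetics leave a quarter of the molecules unfolded. What matters is whether the labelled molecules you detect follow those kinetics and are classified correctly.

One possibility is that the dyes, or their hot incubation with DTT, change the outcome. Two fairly hydrophilic dyes on surface cysteines can shift a folding rate, but there is no particular reason to expect them to block folding here. A 20% change in half-time would only move the answer to roughly 69 to 82%, and it would take a doubling to bring it to 50%. DTT doesn't reduce the usual maleimide thioether linkage as it does a disulfide. Some dye loss or damage is possible, but that mainly removes molecules from the double-labelled pool, provided you select for an active acceptor.

Another is that the unfolded chain collapses on leaving guanidine, so molecules that have yet to fold can show much higher FRET than your denatured reference. Collapsed chains generally give a broader, shifted distribution, so this should be a matter of fitting the populations properly. Use the first few minutes after dilution to define the non-native distribution, rather than calling everything above the guanidine peak native.

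Finally, at 100 pM aggregation is negligible, but tube and coverslip surfaces can take up protein, possibly favouring non-native chains. Losing a fifth of the remaining non-native molecules would only raise the apparent native share to about 79%. Passivated surfaces and a reasonably steady burst rate are enough to keep that in check.

I would expect about 75% of the double-labelled molecules to show native FRET at one hour. Centre the acquisition on 60 minutes, since folding continues while you collect, and recording from 60 to 90 minutes would average nearer 82%.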